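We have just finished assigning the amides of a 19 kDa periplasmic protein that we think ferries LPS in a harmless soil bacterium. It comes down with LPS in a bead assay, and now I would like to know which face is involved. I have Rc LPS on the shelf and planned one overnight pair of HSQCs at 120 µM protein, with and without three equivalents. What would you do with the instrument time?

A quick pair of identical spectra could wrongly label your protein a non-binder. Rough LPS can work on beads yet be too poorly dispersed for solution NMR, even with detergent. A single large dose could also erase signals and hide the face you want.

Spend the night on a series with purified smooth LPS. Its O-antigen improves dispersal, which helps even if recognition involves only lipid A. Using identical detergent-free buffer throughout, collect spectra at 0, 0.1, 0.2, 0.4 and 0.8 mg/mL. Advance only while intensities remain close to those in the first spectrum. Some proteins lose entire domains from view around 0.2–0.5 mg/mL, probably by binding micelles, and that tells you only which domain binds.

If peaks survive but barely move, go towards 2 mg/mL. Score each amide as √(ΔδH² + (0.14ΔδN)²), marking scores above twice their standard deviation. Expect modest changes that keep growing, and leave Kd unfitted. The mapping doses come from one E. coli transport system, so trust your result only if the marked residues gather together on a structure or model.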